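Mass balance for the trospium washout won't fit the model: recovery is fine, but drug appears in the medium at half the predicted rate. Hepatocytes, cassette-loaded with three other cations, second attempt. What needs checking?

Check the cassette first. The other three cations may be competing with trospium for exit through OCT1, MATE1 or P-gp, and trospium has very little passive permeability to fall back on. Dosing below their uptake Km doesn't rule this out, because OCT1 substrates can accumulate and may block export from inside, even if they barely inhibit uptake. How much this matters in hepatocytes depends on the pair and on OCT1 expression. Load trospium alone beside the cassette, using the same hepatocyte lot, and compare the fraction released per minute, since competition also changes loading. Include time-zero and sub-minute samples, as the gap can open early. If the rate recovers, run it singly, or lower the cassette concentrations to about 1 µM or less and confirm that release matches trospium alone.

Next comes reuptake, which makes net release look slow while leaving recovery intact. On the same plate, compare your usual sampling with complete replacement by warm medium at each time point. If replacement speeds release, keep doing it or add reuptake to the model. An OCT1 inhibitor won't settle this because it can also block efflux.

Then check the model's inputs. Use the measured time-zero cell content, correct for sampled volume, and check the cell volume and unbound fraction, any of which could give a twofold error. A plot of log cell content against time helps: a straight but shallow line suggests a wrong clearance, while a slow tail suggests a bound or sequestered pool.

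If these are sandwich cultures, that pool may be canalicular, so compare washout with and without calcium. If nothing changes the rate, fit efflux clearance to your trospium-only data, since twofold differences between hepatocyte preparations are common.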